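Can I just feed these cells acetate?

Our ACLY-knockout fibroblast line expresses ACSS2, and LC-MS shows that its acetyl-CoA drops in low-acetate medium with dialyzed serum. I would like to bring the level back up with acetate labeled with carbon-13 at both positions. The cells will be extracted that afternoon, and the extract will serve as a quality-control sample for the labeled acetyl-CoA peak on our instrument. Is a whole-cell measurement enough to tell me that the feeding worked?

A whole-cell acetyl-CoA signal arises when extraction breaks open every compartment and mixes the contents. ACSS2 joins your labeled acetate to CoA, and the product appears about two mass units above the unlabeled compound, wherever in the cell it was made.

That mixing matters when someone wants acetate to replace the citrate route during differentiation. The total can rise while the fate defect persists or worsens, possibly because the two sources serve different pools. Your product, however, is the extract. The acetyl-CoA has no biological job to perform, so the total is exactly what you need to measure. Go ahead as planned.

1. Grow matched dishes in their normal maintenance medium, reserving one for a cell count.

2. Rinse them and switch to medium with dialyzed serum, which limits dilution of the label by ordinary acetate.

3. Add labeled sodium acetate. A reasonable starting point is 1 mM for one to four hours. Give another dish the same amount of unlabeled acetate to establish the natural isotope background.

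4. Remove the medium and quench promptly with your validated ice-cold acyl-CoA extraction solution. Keep samples cold and avoid alkaline conditions, because the thioester hydrolyzes.

5. Spin out the precipitate, perform your usual cleanup, and measure the unlabeled and M+2 peaks. Confirm their retention time against an authentic standard, and run an extraction blank.

6. Correct for natural isotope abundance and check that the labeled peak is well above background and within the instrument's linear range. If it is weak, use more cells or adjust the feeding.

7. Pool the acceptable extracts, freeze single-use aliquots at −80 °C, and monitor their stability.

A strong, reproducible M+2 peak at the right retention time means that the feeding did what you needed.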